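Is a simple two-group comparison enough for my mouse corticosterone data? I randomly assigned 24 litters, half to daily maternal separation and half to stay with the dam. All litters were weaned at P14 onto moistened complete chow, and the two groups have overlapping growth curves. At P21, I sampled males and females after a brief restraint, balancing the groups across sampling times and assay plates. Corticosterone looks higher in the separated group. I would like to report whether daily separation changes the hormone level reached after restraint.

Yes, an ordinary comparison will do, provided that you treat the litter as the experimental unit.

Weaning food complicates this kind of experiment when separated pups live on a nutritionally incomplete recovery gel while controls keep nursing, or when someone carries an effect size from gel over to chow. Such gel can lower weight and raise corticosterone, so an apparent separation effect may partly reflect malnutrition. Your groups were weaned on the same day onto the same complete food, and they grew alike. That explanation does not apply, and you need no extra diet groups.

1. Check the assay's standards, quality controls and duplicates as usual, applying the same exclusion rules to both groups.

2. Inspect the distribution. If the concentrations are strongly skewed to the right, take logarithms before continuing.

3. Average the males and females separately within each litter, and then average those two values. This keeps uneven sex ratios from shifting the comparison. You now have 12 observations per group, assuming that every litter contains both sexes.

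4. Compare the groups with a two-sided Welch's t-test. The statistic is the difference between group means divided by √(s₁²/12 + s₂²/12), where each s is that group's standard deviation of litter values.

5. Report the difference with its 95% confidence interval, and plot every litter. If you used logarithms, transform the estimate back and report it as a ratio.

6. If some litters lack one sex, or you planned to test sex differences, use a mixed model on individual pups instead. Include separation, sex and their interaction as fixed effects, with litter as a random effect.

If the interval excludes no difference, you can conclude that daily separation changed post-restraint corticosterone in these early-weaned mice. Random assignment and matched weaning support that reading. State the diet and weaning age in your methods, and keep the claim to the age and sampling condition that you measured.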